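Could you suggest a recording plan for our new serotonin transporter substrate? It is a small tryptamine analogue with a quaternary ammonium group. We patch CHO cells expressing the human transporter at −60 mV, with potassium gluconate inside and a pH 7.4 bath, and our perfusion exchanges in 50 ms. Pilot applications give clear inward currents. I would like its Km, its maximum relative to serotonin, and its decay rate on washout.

The standard approach is to record at pH 7.4 and wash with buffer, and its weakness appears with lipophilic amines that can shed a proton. Their neutral form enters the cell, inhibits from within, and later escapes to rebind. Those compounds need pH 5.5 from the start, plus a direct switch into saturating blocker before a slow decay is believed.

Your quaternary ammonium is permanently charged. It has no neutral base for acid to suppress, so keep your present bath.

Apply a range of concentrations for 5 seconds each, allowing full recovery between them. Divide each steady current by the same cell's response to 10 µM serotonin, then fit I = Imax·C/(Km + C). For decay, wash out five to ten times Km with buffer and fit one exponential, doing likewise for serotonin. Equal rates would mean only that release is no slower than the transporter's potassium-dependent return.

Reports on the permeation artifact differ between laboratories, so look over your own traces for the expected plateau and smooth return to baseline.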